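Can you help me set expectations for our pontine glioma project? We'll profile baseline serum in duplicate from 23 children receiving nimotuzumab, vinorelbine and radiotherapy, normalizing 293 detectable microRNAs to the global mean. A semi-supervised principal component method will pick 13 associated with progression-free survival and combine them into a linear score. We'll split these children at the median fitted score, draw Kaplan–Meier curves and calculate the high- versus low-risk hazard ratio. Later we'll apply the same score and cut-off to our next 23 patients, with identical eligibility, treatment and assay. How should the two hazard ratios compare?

Imagine that the duplicates agree, normalization behaves and the first curves separate beautifully, yet the next cohort shows nothing. The step those checks cannot see is the use of the same 23 outcomes to choose the microRNAs, build the score and judge it.

That effect is likely to be large here. Among 293 microRNAs with no prognostic value, about 15 would pass p below 0.05 by chance, enough to fill your signature. Each of the top 13 would correlate with outcome at roughly 0.4 or more, and combining them reinforces their shared fit to these particular children. The principal component step does not undo this, because its inputs were selected using outcome. Pure noise could therefore produce a hazard ratio of roughly 4 to 10, or higher, with an impressive p value. Identical eligibility, treatment and assay will not make those chance patterns recur.

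Expect the first hazard ratio to be large and the second to be much closer to 1. It should be around 1 if there is no real signal, and probably above 1 but substantially smaller if there is. The second estimate is the honest one, although with about 20 events its 95% interval will extend roughly 2.5-fold either way, and more if the fixed cut-off splits the children unevenly. Report the first only as an apparent training fit. For an earlier realistic estimate, repeat selection, scoring and cut-off choice inside cross-validation, assess significance by permuting the whole procedure, and lock everything before the next cohort.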